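How often is my "nothing" really a treatment? Two things I've read make me wonder.

In RNA interference screens, hits are checked against a non-targeting RNA to weed out those that merely dim the reporter. But that control can dim it too, possibly through a short match to a host gene. A hit that equals the control then looks innocent.

In rats having spinal surgery, control animals get a collagen sponge soaked in buffer instead of drug. The implant itself recruits macrophages, a kind of immune cell, to nearby nerves. With no surgery-only group, this is easily put down to surgical injury.

In both, the control's own contribution is invisible because nothing plainer is run beside it.

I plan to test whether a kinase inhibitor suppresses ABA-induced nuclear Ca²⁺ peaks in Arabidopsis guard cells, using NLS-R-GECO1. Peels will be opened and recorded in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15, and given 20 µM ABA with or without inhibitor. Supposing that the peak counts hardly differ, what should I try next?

Before raising the dose, I notice that everything would rest on one untested background. If a shared background generates the readout, all groups drift towards looking alike. My baseline corresponds to the control RNA, neutral only by reputation. The buffer is also my sponge, given to everyone while something else gets the credit. I could assign its peaks to ABA and dismiss an inhibitor that works.

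Here that's more than an analogy, since 20 µM CaCl₂ is enough to make these nuclei fluctuate, 50 mM KCl notwithstanding. So I'd still open stomata for three hours in the complete recipe, but take the five-minute baseline with the CaCl₂ omitted. ABA and inhibitor would arrive in that same solution for 45 minutes. I'd include vehicle alone, which should be flat, and ABA alone, which should still give peaks. Each run would end with five minutes of 100 mM CaCl₂, so that I don't mistake a failed sensor for inhibition.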